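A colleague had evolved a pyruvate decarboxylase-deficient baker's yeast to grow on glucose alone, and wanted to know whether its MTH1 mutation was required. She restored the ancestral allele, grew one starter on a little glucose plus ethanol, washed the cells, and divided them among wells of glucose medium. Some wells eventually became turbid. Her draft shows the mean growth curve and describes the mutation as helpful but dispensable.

The conclusion is premature, because the starter contained glucose. Ethanol kept the revertant growing, but any cell with a new mutation that improved glucose use could outgrow its neighbors. Washing leaves such suppressors in the pellet, and every well drew on that same pellet.

The main repair is to keep glucose away until the assay begins. Try glycerol plus ethanol for starters, recovery plates and stock cultures, remembering that YPD contains glucose. This substitute is only a candidate and might reward the same mutations. Compare it with alternatives, and keep whichever supports both strains, preserves the parent's phenotype and gives the least escape.

Then raise about eight starters from separate verified colonies, treating the evolved parent identically. Wash three times without carbon and inoculate glucose medium, adding permissive wells to confirm viability. Plot each culture for at least five days. Sequence all of MTH1 from any that grow, and if it is unchanged, retest isolates and sequence their genomes. The word "dispensable" requires uniform growth without new mutations.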